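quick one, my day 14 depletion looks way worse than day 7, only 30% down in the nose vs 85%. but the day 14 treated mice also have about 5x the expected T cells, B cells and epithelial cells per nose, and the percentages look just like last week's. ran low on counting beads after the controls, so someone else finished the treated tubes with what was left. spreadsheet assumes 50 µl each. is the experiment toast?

Probably not. It looks like the treated tubes got about a fifth of the beads the spreadsheet assumes. Cell counts are calculated relative to bead events, so too few beads inflate every population equally, which explains 5x the T cells, B cells and epithelium with unchanged percentages. Divide your neutrophils by five and 70% of control becomes 14%, or about 86% depletion, right in line with day 7.

Ask whoever finished the tubes what they added. They may have used about 10 µl each to stretch the stock, topped it up with buffer, or pipetted from a poorly mixed bottle. Check whether they switched to another lot or product, too. Then look at bead events per second in each file. At the same flow rate and sample volume, treated tubes should show about a fifth of the control rate. Make sure the beads are still inside their gate and above threshold, since losing them there has the same effect.

If you get a reliable volume and concentration, enter those for each tube and recalculate. Fewer beads mean noisier counts, so flag any tube with well under 1,000 bead events. If nobody knows, don't just divide everything by five, because that assumes the answer and the shortfall may vary between tubes. Use the acquired volume if your cytometer records it, or any cell counts taken before staining multiplied by the neutrophil fraction of live cells.

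Failing that, report neutrophils as a percentage of live CD45+ cells and as a ratio to epithelial cells, treating day 7 the same way. Neither depends on beads, and both should show whether depletion held. Just note that absolute counts weren't available for that group.

If there's fixed sample left and you know what fraction remains, you can recount both groups with fresh beads. Next time, check there's enough for the whole run, vortex before each addition, and alternate control and treated tubes.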